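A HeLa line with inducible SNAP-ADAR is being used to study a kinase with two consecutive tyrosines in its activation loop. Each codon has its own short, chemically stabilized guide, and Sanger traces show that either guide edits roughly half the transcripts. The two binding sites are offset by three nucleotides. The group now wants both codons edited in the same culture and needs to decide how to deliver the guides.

A G peak records that a transcript was edited at some point, whether or not a guide remains on it. Let guide 1 edit at rate k, and let transcripts be replaced at rate d. In a simple steady state, its yield is p = k/(k+d).

If guide 2 covers the shared stretch for a fraction b of the time, this becomes

p′ = k(1−b)/[k(1−b)+d].

Reading half edited as half occupied sets b near 0.5 and makes staggering or a dual-site guide seem necessary. But these guides appear to edit and leave, so b can be small and p′ close to p. Resistance to nucleases does not imply lasting binding.

Therefore, induce the editor for 24 hours, maintain induction, and transfect both existing guides in one mix at their validated doses, for example 2 pmol each in 150 µL. Sequester leftover guides with complementary DNA before reverse transcription, then calculate G/(A+G) at each site.

Brief binding is an inference from limited evidence, so also pair each guide with a non-overlapping, enzyme-recruiting guide at the same total dose. Consider staggering or redesign only if the loss is specific to the overlapping pair.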